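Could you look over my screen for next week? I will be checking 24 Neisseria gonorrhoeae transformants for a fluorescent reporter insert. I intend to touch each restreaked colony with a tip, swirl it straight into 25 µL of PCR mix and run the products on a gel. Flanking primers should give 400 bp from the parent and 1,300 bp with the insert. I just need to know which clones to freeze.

Your plan is sound. Gonococci lyse in PCR reagents, which would concern me if you were counting intact cells against free DNA on a digital chip. There, DNA escaping before partitioning could shift the counts, and I would load the cells ahead of the mix and oil. You are only asking whether an insert is present, and the band is the same whether the template comes out on the bench or in the cycler.

1. Dispense 25 µL of complete mix per tube.
2. Patch each colony onto a numbered plate, then swirl a barely visible amount into its tube. Too much material inhibits PCR.
3. Include the parent strain and a no-template control.
4. Heat at 95°C for 5 to 10 minutes, as your polymerase permits, then run about 30 cycles with enough extension time for 1,300 bp.
5. Run the gel and repeat any clone that gives no band.

Put the cells directly into the mix, and freeze clones that give only the 1,300 bp product.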